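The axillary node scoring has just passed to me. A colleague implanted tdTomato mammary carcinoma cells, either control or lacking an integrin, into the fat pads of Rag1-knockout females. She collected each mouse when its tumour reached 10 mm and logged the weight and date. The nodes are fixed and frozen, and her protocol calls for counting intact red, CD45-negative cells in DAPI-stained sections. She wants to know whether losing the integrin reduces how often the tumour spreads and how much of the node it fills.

Red signal in a draining node can come from transferred protein as well as from tumour cells. In immunocompetent mice, follicular dendritic cells accumulate tdTomato, apparently bound by antibody, whether or not anything has metastasised. They are CD45-negative, so her rule would let them through. In such hosts I would stain for CD21/35 and IgD and remove the signal lying on their networks.

Her mice are Rag1 knockouts. They have no mature B or T cells and make no antibody, and without B cells they do not develop follicles or mature follicular dendritic networks. That source of false positives is missing, so follicle stains would add nothing. Her protocol is suitable. Macrophages will still swallow tumour debris, but CD45 and the requirement for intact red cells already address that.

My order of work is as follows.

1. I will confirm from her log that tumour weights are comparable, so that slower growth is not mistaken for reduced spread.
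2. I will write down the cutoff for a positive mouse and ask someone to code the blocks.
3. I will cryosection each node at three or more separated levels. These nodes tend to be small, so sampling right through should be practical if tiny deposits matter to her.
4. I will stain with CD45 and DAPI and image them alongside native tdTomato.
5. I will count nucleated, CD45-negative cells whose cytoplasm is filled with red, ignoring loose fragments and dots inside leukocytes. A confocal stack can settle any overlapping cells.
6. I will classify each mouse against the cutoff and calculate burden as 100 × summed confirmed tumour area / summed node area.
7. I will break the code and compare incidence and burden between the lines, treating each mouse as one observation.

I can book the cryostat for tomorrow.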